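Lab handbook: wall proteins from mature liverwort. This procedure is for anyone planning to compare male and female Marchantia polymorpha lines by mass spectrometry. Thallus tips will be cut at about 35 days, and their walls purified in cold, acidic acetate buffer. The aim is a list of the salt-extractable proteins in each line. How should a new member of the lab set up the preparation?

Each protein list comes from whatever salt releases from the walls, which can include dark material. Tips this old, processed at pH 4.6, give dark brown to almost black extracts even with DTT. A 10DG desalting column does not clear them, so act at the grind.

1. Make 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors and, to start, 1% polyvinylpolypyrrolidone (PVPP).
2. Divide one harvest into duplicate portions of several grams per condition, since a gram yields only about 20 µg of protein.
3. Before grinding, add 10 mM TCEP plus 20 mM DTT to one pair. With PVPP, this gives usable, light brown extracts.
4. Give other pairs 20 or 30 mM DTT without TCEP, since TCEP's contribution is likely but unproven. Return all three buffers to pH 4.6.
5. Include the full mixture unadjusted and record its pH, to reveal any benefit from acidification.
6. Purify and salt-extract on equal schedules, so that color, yield and SDS-PAGE bands are comparable.
7. Scale up a pale condition that gives enough protein and distinct bands.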